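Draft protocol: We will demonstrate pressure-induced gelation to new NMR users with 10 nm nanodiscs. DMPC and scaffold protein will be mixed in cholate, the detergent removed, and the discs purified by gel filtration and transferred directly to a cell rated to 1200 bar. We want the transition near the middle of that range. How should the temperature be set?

Comments: The convenient guide is the bulk lipid's phase diagram, and a calibration can mislead when the sample differs in something that governs it. In nanodiscs, an embedded barrel is such a difference, delaying gelation by about 600–650 bar, probably by disordering the lipids around it. That requires a protein within the bilayer. Your only protein is the scaffold around the rim, and empty discs follow the pure-lipid diagram reasonably well. Use it without an offset.

1. Estimate the midpoint as 60 bar for each degree above 25 °C.
2. Set the sample to 35 °C, for a midpoint near 600 bar.
3. Record proton spectra every 100 bar, equilibrating for 15 minutes each time.
4. Plot acyl-chain intensity and show the class its inflection.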